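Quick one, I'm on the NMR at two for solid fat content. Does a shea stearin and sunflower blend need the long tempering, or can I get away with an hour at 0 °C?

It needs the long tempering if you want a reportable result. Shea stearin is rich in the symmetrical triglyceride SOS and, like cocoa butter, is slow to reach its stable crystal form, even in sunflower oil. An hour at 0 °C leaves less stable crystals and can give a quite different melting curve, particularly from about 20 to 35 °C.

Use the procedure for stabilising fats in ISO 8292-1 or AOCS Cd 16b-93:

- Melt completely at 80 to 100 °C, mix well and fill the tubes, then hold them at 60 °C for at least 5 minutes.
- Chill at 0 °C for 90 minutes.
- Temper at 26 °C for 40 hours.
- Chill at 0 °C for another 90 minutes.
- Hold for 60 minutes at each measuring temperature, then read.

That rules out two o'clock for the proper measurement, but the slot is still useful for a rough comparison between blends. Melt in the same way, give them 60 minutes at 0 °C and 30 minutes at the measuring temperature, and use a separate tube for each temperature so they run in parallel. Allow about two hours, label the results as untempered, and don't compare them with a tempered specification. The short method is also the right one if your specification explicitly calls for it.

Fill a second set of tubes from the same melt and book the NMR for two days' time. If they go into the 26 °C bath at five this afternoon, they come out at nine that morning and are ready to read at about half past eleven.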